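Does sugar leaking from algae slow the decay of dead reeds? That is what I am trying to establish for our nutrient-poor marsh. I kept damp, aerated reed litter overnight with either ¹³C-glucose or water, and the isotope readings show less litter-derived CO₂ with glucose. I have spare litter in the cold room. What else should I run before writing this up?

Measure gross nitrogen mineralisation alongside a repeat gas run. Decomposers may live on your sugar while attacking reeds for nitrogen, which lowers litter respiration without slowing decay.

Give matching amended and control jars 3 mg N/kg as ¹⁵NH₄Cl. Extract with KCl immediately and after 4 and 24 hours, measuring ammonium-N, M, and its ¹⁵N excess, E. The rate is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

Should glucose raise it, describe the fluxes as decoupled and withhold the slowdown claim. The evidence comes from one forest soil, so this also checks whether reeds behave similarly.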